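Crystallography is meant to show how a compound sits in a protein. But I read that a quinoline N-oxide can have its oxygen shifted from nitrogen to carbon, probably by the X-ray beam, so that the crystal holds a different isomer from the bottle.

Gel-shift labelling is meant to reveal extra sulfur on cysteines. It can also make sulfur-linked protein pairs appear as labelled single subunits, probably by breaking the link, so that crosslinking is underestimated. Both methods seem to rewrite something fragile while reading it.

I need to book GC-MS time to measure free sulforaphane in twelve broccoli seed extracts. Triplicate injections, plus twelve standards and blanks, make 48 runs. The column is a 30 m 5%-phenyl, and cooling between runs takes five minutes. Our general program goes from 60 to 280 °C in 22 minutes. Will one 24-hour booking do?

The arithmetic fits, but it assumes that my measurement leaves its subject alone. My equivalent of the beam or label is oven heat, which can turn sulforaphane into 3-butenyl isothiocyanate during its minutes on the column. Triplicates could agree beautifully and all be low. How much this particular ramp destroys would need testing.

I'll budget for elution at 150 °C: one minute at 60 °C, nine to reach 150 °C, a 14-minute hold, then 20 °C/min to 280 °C and ten minutes there. With cooling, that is about 46 minutes each, or 37 hours, so I need two days. Cooling the other zones wouldn't rescue the ramp. The inlet can stay at 225 °C, split 20:1, and the transfer line at 290 °C.

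My first injection will be pure standard, to confirm elution within the hold. I'll view m/z 113 from start to finish, since column loss shows as a broad hump just before sulforaphane even when the product's usual peak is tiny.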